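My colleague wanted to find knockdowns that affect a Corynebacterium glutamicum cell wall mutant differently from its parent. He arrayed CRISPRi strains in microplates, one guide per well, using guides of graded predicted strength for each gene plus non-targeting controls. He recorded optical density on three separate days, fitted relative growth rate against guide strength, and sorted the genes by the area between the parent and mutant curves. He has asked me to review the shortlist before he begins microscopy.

This shortlist could omit genes that the parent already needs at nearly full expression and the mutant needs even more. For those genes, moderate and strong guides stop growth in both backgrounds. The curves can separate only at the weakest guides, so their area difference stays small. Growth in wells has a floor just as pooled fitness does.

My main request is that he also compare fitted fitness at zero predicted strength for all genes, then merge the two hit lists.

He should first put the backgrounds on the same scale. With r as growth rate divided by that of the matching non-targeting control, G(r − 1) gives the expected log2 fold change after G control generations. He should use the same G throughout and scale strength s from 0 to 1.

Next he should refit each curve as f(s) = B/(1 + exp(−H(s − M))), with plateau B, steepness H and midpoint M. The midpoint must be allowed below zero and the intercept left unpinned, since the weakest guides may repress. Genes that grow poorly throughout stay in.

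He then needs two mutant-minus-parent differences, the mean across s and the value at s = 0. If no guide is near zero, the weakest shared strength will do. Negative differences mean the mutant suffers more. A paired bootstrap including day-to-day variation supplies 95% intervals, and either interval excluding zero makes a candidate, however small its area. False discovery adjustment should cover both sets of tests, and the merged table should give direction and detecting score.

Before microscopy, he should plot each measure for mutant against parent and judge hits against any overall shift, although subtracting it may erase real shared effects. Several weak guides should agree, with readings clearly above the blank. Fresh cultures should show separation with a weak guide and impairment of both backgrounds with a strong one, relative to non-targeting controls.

Genes with no measurable growth under any guide remain unresolved. The number of extra hits is hard to predict, and will be small if weak guides leave both backgrounds healthy.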